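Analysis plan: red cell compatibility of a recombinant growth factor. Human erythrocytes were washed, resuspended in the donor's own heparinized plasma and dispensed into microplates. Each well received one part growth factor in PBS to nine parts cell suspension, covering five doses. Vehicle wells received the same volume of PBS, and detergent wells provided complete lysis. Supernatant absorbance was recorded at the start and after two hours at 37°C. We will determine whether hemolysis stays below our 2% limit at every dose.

The vehicle wells will define 0% hemolysis. That choice would need revisiting if the cells had been incubated in protein-free buffer. Washed cells can lyse appreciably under those conditions, and added protein can protect them, so vehicle wells may carry more background than test wells. Subtracting that background can conceal weak activity, and a matched inert protein such as bovine serum albumin is then the proper zero.

Here the cells were returned to plasma before dosing. Every well, including the vehicle well, already contains abundant albumin, so the growth factor should add no meaningful protection. A separate albumin control is unnecessary.

For each dose, we will average the replicate two-hour absorbances and calculate percent hemolysis as 100 × (A_test − A_vehicle) / (A_detergent − A_vehicle). The starting readings will be reported to show how much background developed during incubation. Each estimate will be presented with its uncertainty and compared with the 2% limit. Doses that fall clearly below it will be reported as meeting the limit in plasma under these conditions.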